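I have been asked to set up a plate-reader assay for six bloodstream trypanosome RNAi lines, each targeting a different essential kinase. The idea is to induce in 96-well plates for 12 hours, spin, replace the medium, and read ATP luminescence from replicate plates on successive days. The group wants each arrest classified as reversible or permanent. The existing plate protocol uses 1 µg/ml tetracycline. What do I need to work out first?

The label I could most easily get wrong is "permanent". A well that is still induced would stay dim, just like one whose cells cannot recover, and I can't remove all the medium from these wells without losing cells.

How much inducer do I need, then? For one VSG RNAi line, about 2 ng/ml tetracycline is enough, a five-hundredth of our dose. Doxycycline arrests that line more consistently, and does so fully at 300 pg/ml. Cultures washed after 12 hours at that level regrow, and the low dose seems to help by leaving too little drug to keep RNAi going. I shouldn't count on it rescuing more cells than our usual treatment would, or on six kinase lines sharing that threshold.

So each line gets 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline, plus the existing tetracycline condition. If 3 ng/ml falls short of full arrest, I'll go higher. At 12 hours I'll wash half the wells, using exactly the procedure intended for the final assay, and leave the others alone. The working dose will be the lowest that keeps the unwashed wells fully arrested.

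I'll read both sets daily for at least three days, checking some wells by microscopy because ATP is only a proxy for cell number. Extra wells will supply RNA. The VSG line takes about a day to start growing and up to two and a half to restore its mRNA, so a next-morning reading would be too early to trust.

Only a small minority of those VSG cells recover, which means a sparsely seeded well could miss recovery altogether. I'll plate tenfold dilutions at washout beside washed, uninduced controls. Anything that grows back gets 1 µg/ml tetracycline to check that it still arrests.

I'll book the first week for this titration, and enter "permanent" only for lines that stay arrested after I have shown that induction ended.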